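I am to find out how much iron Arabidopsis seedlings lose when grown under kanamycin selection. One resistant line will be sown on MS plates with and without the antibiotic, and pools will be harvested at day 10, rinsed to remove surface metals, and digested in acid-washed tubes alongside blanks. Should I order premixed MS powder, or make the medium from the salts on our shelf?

Stray iron is the usual fear in this work, but the rinses, clean tubes and blanks cover that. I am less comfortable with treating a bought mixture and a published recipe as the same thing. A product can meet its specification while differing in ways that nobody specifies, and every replicate made from it inherits the difference. Microbiologists meet this with oxidase tests: the same Stenotrophomonas isolate can read positive with one maker's product and negative with another's, for unknown reasons, and end up with the wrong species name.

My equivalent of the test product is the powder. The analogy can't tell me what might be in it, but it is known that commercial MS can contain citrate, 50 µM in one product, although the standard formula has none. Citrate can lower seedling iron, and on limited evidence its effect adds to kanamycin's. Both groups could therefore read low, and I would be quoting the loss against an already depleted control. An elemental analysis of the plates wouldn't warn me.

So I'll use the individual salts and make citrate a treatment of its own. I'll split each batch, add 0, 0.5 or 1 mL of 100 mM citrate per litre, and match the pH at 5.7. Each medium will be poured with and without kanamycin, with three pools of about 200 seedlings per combination. I'll report the antibiotic's effect at each citrate level, with zero as the baseline.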